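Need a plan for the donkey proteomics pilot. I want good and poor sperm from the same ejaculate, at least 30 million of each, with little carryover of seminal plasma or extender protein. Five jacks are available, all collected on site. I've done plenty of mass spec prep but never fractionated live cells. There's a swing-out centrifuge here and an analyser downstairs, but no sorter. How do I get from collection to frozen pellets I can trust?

Use a 40%/80% gradient of equine silane-coated silica colloid, taking the pellet as good sperm and the 40/80 interface as poor. Rehearse once, because the interface may limit your yield in a fertile jack.

- Filter out the gel, count, and promptly dilute to 100 million/mL in protein-free HEPES-buffered saline at 37 °C. Collecting on site lets you skip milk, yolk and BSA entirely. Check that the colloid is protein-free too, then work at room temperature.
- In 15 mL conical tubes, layer 2 mL of 40% over 2 mL of 80%, then 2 mL of sample, running each slowly down the wall. Six tubes take 1.2 billion sperm, so even a 5% final yield gives 60 million.
- Spin at 300 × g for 20 minutes with the brake off. Discard the upper liquid, collect the interface, remove the remaining colloid and transfer the pellet with a fresh tip.
- Dilute each fraction at least fivefold in PBS and wash three times at 600 × g for 10 minutes, changing tubes for the last wash. Check the supernatants, since poor sperm pellet less readily.
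- Count before the final spin, pellet at least 30 million per low-bind tube, remove the liquid, snap-freeze and store at −80 °C.

Take aliquots after the first wash for motility, assuming your analyser is a CASA system, adding BSA to those aliquots alone to prevent sticking. Score viability, morphology and round cells too, because dead sperm, droplets and other cells gather at the interface and can dominate your differences. If the fractions look alike, or the interface is sparse, try a 90% lower layer. Swim-up is the alternative if motility is your real criterion, though yields are lower.

If separation stays poor, mix diluted semen 1:1 with 60% iodixanol, layer between 40% and 20% iodixanol (2 mL each) and spin at 1,000 × g for 20 minutes. Good stallion sperm rise to the 20%/30% interface and many malformed ones to the surface, while dead and DNA-fragmented ones tend to settle on the 40%. Donkey densities may differ, so check every band first.

Aim for two ejaculates per jack, analysed as five biological pairs. Freeze unfractionated sperm, seminal plasma and the last wash as references. Some seminal proteins bind tightly to sperm, so judge carryover by that wash.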